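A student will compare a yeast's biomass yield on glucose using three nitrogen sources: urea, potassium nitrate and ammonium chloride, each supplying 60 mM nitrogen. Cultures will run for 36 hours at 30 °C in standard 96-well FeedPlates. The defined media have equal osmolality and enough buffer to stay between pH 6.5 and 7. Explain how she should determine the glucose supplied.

Model answer: Nitrogen sources shift pH differently, but these media stay within a range where release is nearly constant. More significant is that the ingredient being varied touches the feeding device as well as the cells. When a treatment can act on the apparatus, one shared calibration may disguise a change in supply as a biological response. Here, a single ammonium-free curve would credit the ammonium cultures with about twice the measurable glucose they receive, making ammonium look like an inferior nitrogen source.

It is an empirical property of the standard matrix that ammonium roughly halves delivery, reaching a plateau near 20 mM, while urea and potassium nitrate cause no reduction. Ammonia possibly reacts with the embedded glucose. Since not every silicone formulation behaves this way, she should calibrate her own plates in each of the three complete media, without cells, at 30 °C. She should assay three separate wells per time point over 36 hours, correct for evaporation by weighing, and fit mass = rate × time + initial burst. Each yield is then calculated from its own medium's line.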